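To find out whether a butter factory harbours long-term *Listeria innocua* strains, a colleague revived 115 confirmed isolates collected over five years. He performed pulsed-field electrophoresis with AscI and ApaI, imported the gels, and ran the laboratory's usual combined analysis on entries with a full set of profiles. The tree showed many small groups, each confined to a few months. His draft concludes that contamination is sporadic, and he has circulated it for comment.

ApaI can fail on every member of an *L. innocua* clone that AscI types perfectly well. His filter may thus have deleted a dominant resident, so "sporadic" is premature. He should regroup all acceptable AscI patterns, including those of any omitted isolates. Missing ApaI profiles need one more attempt with new plugs and an ApaI-digestible control. Where failure recurs despite a working control and successful AscI digestion of that plug, the pulsotype becomes the AscI pattern plus "ApaI non-typeable". He can then reassess each type's time span, identifying conclusions supported by only one enzyme.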